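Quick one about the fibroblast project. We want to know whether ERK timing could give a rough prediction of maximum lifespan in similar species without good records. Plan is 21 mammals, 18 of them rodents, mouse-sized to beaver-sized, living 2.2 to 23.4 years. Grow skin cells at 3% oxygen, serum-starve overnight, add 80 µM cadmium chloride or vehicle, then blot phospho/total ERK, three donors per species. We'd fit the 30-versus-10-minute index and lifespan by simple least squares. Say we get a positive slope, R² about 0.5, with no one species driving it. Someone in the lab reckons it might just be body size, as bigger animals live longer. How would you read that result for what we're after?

I'd read it as a useful positive result: ERK timing would give you a rough predictor of maximum lifespan in mammals like the ones you sampled, and the body-size point doesn't overturn that.

Your labmate may well be right that size explains some of the relationship. That would matter if you were claiming that sustained ERK signalling makes animals live longer. For prediction, though, the index only has to track lifespan in new species the way it does in your panel. Even if it did so entirely because both follow size, it would still work for similar animals in the mouse-to-beaver range. Whether it improves on simply weighing them is a separate question, and you can answer that by adding log body mass to the same fit.

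An R² of 0.5 across 21 species is a correlation of about 0.7, and with three donors each and no single species driving it, that's a respectable signal. It leaves scatter around the line of roughly 70% of the original standard deviation in lifespan. Expect to separate likely short-lived species from likely long-lived ones, with individual estimates often off by several years.

So use the line for similar species, mainly rodents, whose cells are grown and assayed the same way and whose index falls within your measured range. Give each estimate with its prediction interval, and quote the leave-one-species-out error as your accuracy.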